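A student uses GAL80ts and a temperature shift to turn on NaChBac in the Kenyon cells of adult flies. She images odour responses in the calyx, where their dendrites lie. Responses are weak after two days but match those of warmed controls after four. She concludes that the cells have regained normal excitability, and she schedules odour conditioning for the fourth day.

**1. Does the calyx signal justify her conclusion?**

It does not. Dendritic and axonal calcium can rebound while Kenyon cells remain barely able to spike. The likely, though unproven, reason is that slow NaChBac depolarisations admit calcium and local compensation amplifies it.

**2. Which measurement would answer the question?**

She should count spikes against injected current on the conditioning day. That means patching about ten somata per group in vivo, with equally warmed controls lacking NaChBac. From about −60 mV, she applies one-second steps spanning −40 to +100 pA at 10 pA intervals, making sure controls fire. Only fast, narrow events count, and plateaus over 100 ms are scored apart. Fewer spikes with unchanged input resistance indicate suppression that leak is unlikely to explain. She would then need a different tool to raise excitability.

**3. What can she do with only a microscope?**

She can record day-four odour responses in the cell bodies and average ΔF/F across every one, without thresholding. Weak somatic responses beside a normal calyx signal suggest that the cells are still suppressed.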